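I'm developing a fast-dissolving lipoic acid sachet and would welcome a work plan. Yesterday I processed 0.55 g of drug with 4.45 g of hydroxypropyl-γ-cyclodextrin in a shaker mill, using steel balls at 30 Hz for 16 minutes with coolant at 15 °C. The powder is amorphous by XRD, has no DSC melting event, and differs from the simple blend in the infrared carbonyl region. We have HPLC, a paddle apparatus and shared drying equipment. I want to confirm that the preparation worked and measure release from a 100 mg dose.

Your first job is a content assay, because everything else depends on it. Lipoic acid melts easily and is chemically delicate, and coolant cannot prevent momentary heating and shear between colliding balls. Losing something like two-fifths is possible while XRD, DSC and infrared all suggest success. That estimate rests on little evidence and may not hold for your carrier.

1. Today, take several samples of product and of your simple blend, which serves as the extraction control. Sonicate them in methanol and water (50:50 by volume), filter, and measure the lipoic acid peak at 215 nm.
2. Work out loading as milligrams of intact drug per milligram of powder. Recovery is that value divided by 0.11, adjusted for water gained or lost.
3. Track down any deficit by sonicating longer and analyzing washings from the jar and balls. Suspect degradation when neither accounts for it.
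4. Weigh 100 mg divided by the loading you found. Full recovery means about 909 mg, whereas a hypothetical 75% means about 1,212 mg. In the latter case, using 909 mg would cap apparent release at 75% even if everything dissolved.
5. Treat a sizable loss as a reason to revise the process. Overfilling the sachet raises its cyclodextrin content along with any decomposition products. To keep the mill, lower the frequency and follow both content and crystallinity over time, checking whether the powder turns amorphous before drug is lost.
6. Book the dryers. For each gram of combined solids, use 50 mL of water at 40 °C, adding the drug after the cyclodextrin dissolves. Lyophilize half and spray-dry half with the inlet at 120 °C and the outlet at 54 °C, then choose by recovery. Spraying can spare the drug, probably because droplets cool by evaporation and dry within seconds.
7. After the paddle run, verify that drug in the medium and in leftover solids totals the assayed amount.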